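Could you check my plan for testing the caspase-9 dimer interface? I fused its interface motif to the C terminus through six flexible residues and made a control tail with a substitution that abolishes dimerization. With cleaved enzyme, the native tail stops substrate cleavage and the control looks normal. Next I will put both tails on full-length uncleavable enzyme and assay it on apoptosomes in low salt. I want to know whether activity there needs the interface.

Your control was validated in a weakly dimerizing form, and you are moving to one that associates more strongly. Because the tail imitates the partner, that change may tighten its grip as well. The substitution damages both sides of a mutant dimer, but your tail faces an intact surface and is held right beside it. It could therefore inhibit completely on apoptosomes, making a specific block look like fusion damage.

Make a scrambled tail with the same residues and the same linker, placing the key contact residues out of register. Compare unfused, native-tail and scrambled versions of the full-length uncleavable enzyme at equal concentrations, using your apoptosome preparation and low-salt buffer.

The block is specific if the native tail inhibits and the scramble matches unfused enzyme. An inhibitory point mutant then suggests residual binding. If the scramble inhibits, try another scramble and the linker alone, since experience with this control is limited to one scramble. Even a clean result will not identify the blocked partner, because this surface also binds Apaf-1.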